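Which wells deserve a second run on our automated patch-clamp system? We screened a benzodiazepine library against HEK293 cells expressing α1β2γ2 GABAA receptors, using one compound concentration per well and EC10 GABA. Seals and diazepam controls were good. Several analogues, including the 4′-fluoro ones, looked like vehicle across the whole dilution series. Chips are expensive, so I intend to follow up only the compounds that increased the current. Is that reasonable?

Save chips for the vehicle-like compounds too, especially the 4′-fluoro ones. Their benzodiazepine-site potentiation could be cancelled by inhibition elsewhere, which following up only hits would miss. Run roughly 1–3000 nM with and without 3 µM flumazenil to block that site, pre-applying both drugs. Divide currents with GABA, flumazenil and compound by those with just GABA and flumazenil, correcting for rundown with time-matched wells. Across at least four independent runs, look for a concentration-dependent drop whose plateau confidence interval excludes 1. Such masking is thinly documented, so test each analogue individually.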